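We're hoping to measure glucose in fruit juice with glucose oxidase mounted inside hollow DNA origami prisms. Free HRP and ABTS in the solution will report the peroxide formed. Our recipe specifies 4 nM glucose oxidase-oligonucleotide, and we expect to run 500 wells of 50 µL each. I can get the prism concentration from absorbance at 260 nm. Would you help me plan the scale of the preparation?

Make a small batch first, and let its activity set the scale. A straight swap at 4 nM comes to 100 pmol, but that assumes each prism is worth one free enzyme. For HRP in origami, activity can range from around a fifth of the free enzyme's to around ten times it, with different labs getting different results for reasons still unknown. Your oxidase prisms need their own figure.

1. Fold prisms with and without capture strands. Take both through enzyme loading and purification, saving some captureless prisms that never meet the enzyme.

2. On one plate, set out loaded prisms from about 0.4 to 160 nM, as far as your stock allows, including 4 nM. For the reference, mix 4 nM free conjugate with the saved prisms. Add the mock-loaded prisms and blanks without oxidase.

3. Give every well the same glucose, ABTS, HRP, pH and salts that you intend for the diluted juice. Keep the reporter HRP in excess so that the oxidase sets the rate.

4. Look at the mock-loaded wells first. Appreciable activity means loose oxidase is surviving purification, so purify again before calculating anything.

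5. Fit the early linear slopes and subtract the blank. Use only concentrations at which the rate rises in proportion to the amount added.

6. Calculate r = (prism rate ÷ prism concentration) ÷ (conjugate rate ÷ conjugate concentration). This is the number that decides your scale. It covers both how many prisms hold enzyme and how fast that enzyme works, so you needn't separate the two.

7. Set the working concentration to 4/r nM, and confirm that your glucose standards give suitable colour at the planned reading time.

Your 500 wells will consume 100/r pmol. That would be 250 pmol if r came out at 0.4, or 50 pmol if it came out at 2. Add your allowance for repeats, divide by the fraction you recover from purification, and fold that amount.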